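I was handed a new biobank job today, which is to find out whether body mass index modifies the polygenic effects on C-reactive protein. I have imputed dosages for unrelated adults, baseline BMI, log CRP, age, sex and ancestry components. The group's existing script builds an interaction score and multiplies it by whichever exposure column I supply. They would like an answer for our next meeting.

BMI is itself heritable, and I can't exclude inflammation modifying the genetic effects on it. What would the script do in that case? BMI would contain g×CRP for some genetic value g, the scan would find g's variants, and the final product would contain something like g²×CRP. I would get a convincing answer pointing the wrong way. Robust errors wouldn't move the inflated coefficient, and replication would just reproduce it.

So the essential edit is to multiply by BMI's additive polygenic score, which is free of g×CRP.

I'll split the sample 80:20 and standardize both traits. In the larger part, I need two scans over dosages Gⱼ:

CRP ~ aⱼGⱼ + BMI + bⱼ(Gⱼ×BMI) + covariates

BMI ~ dⱼGⱼ + covariates

In the smaller part, I'll form S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_BMI = ΣdⱼGⱼ, and standardize them. I must see that S_BMI predicts BMI before continuing. Then I'll test the product in:

CRP ~ S_add + BMI + S_int + S_int×S_BMI + covariates

Measured BMI and S_int both stay as main effects. Afterwards I'll make BMI the outcome and CRP the exposure, with two fresh scans and new scores. With one pair and two directions, my Bonferroni threshold is 0.025.

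Power worries me, since the score is only part of BMI. I'll probably need tens of thousands of people, and I'll keep CRP continuous. The method's backing is chiefly simulation, so I'll generate null and one-way interactions on our genotypes, with and without residual variance that depends on the exposure, and analyze each both ways.

For the meeting, a lone significant direction counts as support only if the other test had a fair chance. Two significant directions may mean mutual modification. Anything found solely by the old script gets labeled unresolved, because it could be spurious or real but missed by the score. At most I'll claim directional asymmetry, since this doesn't identify a causal effect.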